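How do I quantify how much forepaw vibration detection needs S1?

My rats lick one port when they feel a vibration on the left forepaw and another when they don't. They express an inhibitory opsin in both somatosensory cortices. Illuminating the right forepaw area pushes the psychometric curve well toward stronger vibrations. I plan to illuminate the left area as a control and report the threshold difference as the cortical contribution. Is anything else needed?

Yes, you also need to silence both sides at once. Silencing one cortex can push reports toward "no" when it is contralateral to the stimulus and toward "yes" when it is ipsilateral, possibly by unbalancing competing downstream circuits. Your subtraction would add those biases together, and even a comparison with laser-off retains one. Bilateral silencing can cancel them, leaving a much smaller sensory deficit.

1. Map the forepaw area in each hemisphere.

2. Interleave contralateral, ipsilateral and bilateral trials. A sensible but untested split is 12% each, plus 10% with light off the brain and 54% without laser. Present every amplitude in every condition, including zero, with plenty near threshold.

3. Keep light per site equal. If you steer one beam, alternate quickly between sites, blank it in transit, and aim the second spot off the brain on unilateral trials. Record to confirm similar suppression.

4. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) per condition. Bias is b0 and sensitivity is b1, while threshold, −b0/b1, mixes them. Also report false alarms and d′ = z(hit rate) − z(false-alarm rate) at each amplitude. Unilateral fits can miss a small slope loss, so use pilot variability across rats to size the study for a small bilateral effect.

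5. Compare each condition with laser-off. Lost sensation predicts little ipsilateral change and a bilateral deficit at least as large as the contralateral one. Imbalance predicts opposite shifts in b0 and false alarms that cancel bilaterally. You may have both. If bias cancels, the remaining bilateral sensitivity loss is your estimate.

6. Swap the ports for some rats. Decision bias follows the yes/no meaning, whereas motor bias follows lick direction.

The evidence is limited to passive whisker detection in mice, and other labs' results are mixed, so verify cancellation in your rats. It may fail for active sensing or fine discrimination. Spared detection of strong vibrations could also mean incomplete silencing.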